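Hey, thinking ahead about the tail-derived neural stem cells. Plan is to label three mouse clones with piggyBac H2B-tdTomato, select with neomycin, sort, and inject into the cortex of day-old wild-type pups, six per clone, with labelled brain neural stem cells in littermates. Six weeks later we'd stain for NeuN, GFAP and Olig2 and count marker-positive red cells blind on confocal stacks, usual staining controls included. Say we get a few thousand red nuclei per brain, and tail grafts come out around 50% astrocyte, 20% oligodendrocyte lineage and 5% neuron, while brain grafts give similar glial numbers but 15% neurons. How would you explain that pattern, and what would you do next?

The host tissue probably explains much of this. By the day after birth, cortical neuron production has essentially finished and local signals favour astrocytes and oligodendrocytes. Expanded neural stem cells also tend towards glia, so both grafts should be mostly glial. Since they share that environment, the threefold neuronal gap points to the donor cells.

I'd consider whether the red neurons are really donor-derived. Five percent of a few thousand is roughly 100 to 200 per brain. Fusion with cortical neurons is generally too rare to supply that many, and a chromatin-bound label colocalising with nuclear NeuN is hard to mimic with engulfed debris. Reporter silencing could hide neurons, but it would have to remove about two-thirds of them selectively in tail grafts, which is unlikely across three clones with independent insertions.

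The glial percentages are softer. GFAP lies in processes, so host fibres can be assigned to a red nucleus, and both GFAP and Olig2 can occur in undifferentiated progenitors. Confocal stacks help, and these errors should affect both grafts similarly without creating the NeuN gap. Assuming little marker overlap, about 25% of tail cells are unassigned against 15% of brain cells, so the missing neurons may be sitting in that fraction.

My reading would be that tail cells engraft and produce all three neural lineages, follow the cortex's glial cues, and yield fewer mature neurons by six weeks. That could reflect weaker neuronal commitment, slower maturation or poorer survival, arising from regional identity or clonal culture history. I'd first stain spare sections for Sox2, Ki67 and doublecortin, adding Sox9 and Sox10 to firm up the glial assignments. Then compare grafts at one to two weeks and about twelve weeks, including cleaved caspase-3 early, and differentiate passage-matched cells in vitro. Few early neuroblasts would suggest weaker commitment, normal numbers followed by loss would suggest poor survival, and late catch-up would indicate delay.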